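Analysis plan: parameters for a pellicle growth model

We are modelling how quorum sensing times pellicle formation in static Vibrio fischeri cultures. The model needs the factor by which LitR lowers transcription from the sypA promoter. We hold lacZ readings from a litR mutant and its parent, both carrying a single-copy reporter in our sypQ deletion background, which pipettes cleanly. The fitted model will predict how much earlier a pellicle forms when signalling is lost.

The repression parameter will come from new measurements in strains with intact matrix genes. A shared sypQ deletion cancels only if it does not interact with litR. Here it can make an almost negligible effect look about twofold, and the timing prediction would inherit that error.

1. We will grow wild type, litR, sypQ and the double mutant together, with the same reporter, statically and in the pellicle medium at the pellicle temperature.
2. We will disperse pellicle and liquid together and read OD600 from the assayed suspension, checking total protein if clumps persist.
3. The model will receive the intact mutant/wild-type ratio and its confidence interval. We will also report the absolute difference.
4. Existing data will be accepted only if the litR-by-sypQ interaction in a two-way ANOVA on log activity is tightly bounded near zero.

If the intact ratio is near one, we will omit this repression term and examine other LitR outputs. The evidence for the distortion is narrow and its mechanism unknown, so our four strains will decide.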